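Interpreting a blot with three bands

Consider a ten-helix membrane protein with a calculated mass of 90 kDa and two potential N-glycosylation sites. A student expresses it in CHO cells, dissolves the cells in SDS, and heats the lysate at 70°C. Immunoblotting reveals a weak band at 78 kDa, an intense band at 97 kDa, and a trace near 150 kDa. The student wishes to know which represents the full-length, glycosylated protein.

Position alone cannot answer this question. Because transmembrane helices bind SDS abnormally, a glycosylated monomer may migrate below its calculated mass. Moreover, direct SDS extraction and heating, even at 65°C, can aggregate the bulk of the protein. The product may be a crisp band only about a quarter larger in apparent mass, just where a glycoform is expected.

The essential control is a second preparation of the same cells. Solubilize their membranes overnight at 4°C in buffered saline containing 1% dodecyl maltoside and protease inhibitors. Clarify at 100,000 g for 30 minutes, and denature the supernatant overnight in reducing SDS sample buffer at room temperature. Load it next to the heated lysate. Bands that gain at the expense of the 78 kDa species under harsh treatment are probably aggregates, and they should also accumulate when the mild extract is kept at 37°C for up to 2.5 hours.

Glycosidase tests come afterward, since aggregates can carry glycans too. The comparison reveals dependence on handling, but it does not establish what a band contains.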